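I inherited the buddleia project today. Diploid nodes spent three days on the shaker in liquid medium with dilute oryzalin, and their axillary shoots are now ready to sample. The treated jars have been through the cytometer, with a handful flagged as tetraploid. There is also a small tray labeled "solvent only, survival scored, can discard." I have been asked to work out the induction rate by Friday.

That tray has to stay. Dividing tetraploids by treated nodes would give oryzalin credit for all of them, yet shaking with solvent can produce tetraploids and mixoploids by itself. Diploid stock and axillary origin don't rule that out. The evidence is sparse, so I have no standard correction to borrow.

First I'll confirm that the tray matches the treated jars in genotype, dates, solvent, shaking and transfers. Then I'll run one shoot per survivor with the same cytometer settings, keeping tetraploids, mixoploids and octoploids apart. I'll test the stock for mixoploidy too.

The number I want is treated yield minus control yield, both per starting node and per survivor, with a confidence interval and Fisher's exact test.

The tray's size worries me. Even if 15 shoots all read diploid, the 3/n rule allows a background of roughly 20%. Excluding 5% takes about 60. Unless the difference is clear, Friday's report will say that we have tetraploids and don't yet know what oryzalin contributed. Then I'll repeat with full-sized controls and several doses.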